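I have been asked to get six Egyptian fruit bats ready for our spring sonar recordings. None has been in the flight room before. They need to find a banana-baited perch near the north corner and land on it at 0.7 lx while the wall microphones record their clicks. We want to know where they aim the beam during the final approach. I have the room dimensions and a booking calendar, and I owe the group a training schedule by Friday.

My first instinct is to use 0.7 lx from day one, since these are nocturnal echolocators. But reaching a familiar perch and learning an unfamiliar one are different jobs. I could spend a hundred trials per bat and have nobody ready. Sight reaches farther than sonar and is probably how they learn a room, though that is unproven.

So I will start at about 28 lx. I'll fix and mark the perch, hang unreachable banana elsewhere to control for smell, and let them explore until they feed. Then I'll release them from changing spots, with three minutes of rest after landings, until each scores 80% two days running.

Only then will I drop to 0.7 lx, leaving everything in place, and make each bat earn that score again before recording. Landings after circling will count, with direct ones tallied apart.

I shouldn't promise a fixed transfer date. The evidence is slim, and bats with little lit practice may adjust slowly. My daily scores will tell me, and I can try more lit sessions for any that stall.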